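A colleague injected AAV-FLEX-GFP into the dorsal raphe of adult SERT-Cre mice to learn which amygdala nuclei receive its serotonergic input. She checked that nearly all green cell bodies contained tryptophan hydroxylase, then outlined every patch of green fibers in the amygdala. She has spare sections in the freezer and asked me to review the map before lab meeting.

The map needs confirmation in the axons themselves. Cre-dependent vectors, including FLEX, can express without Cre, and about two thirds of dorsal raphe neurons are not serotonergic. Even with a convincing injection site, roughly 1–10% of labeled ascending axons may come from other cell types. If these converge, one of her patches could be a false target.

She should stain spare sections from every outlined nucleus for GFP, serotonin transporter (SERT) and serotonin together, then collect confocal stacks with a 63×/1.4 objective at one Airy unit. A fiber passes when SERT or serotonin follows it through successive planes, since overlap at one point could be a crossing axon. Only fields confirmed this way belong on the map.

GFP-only fibers should be listed as unconfirmed, because real serotonin axons can stain weakly. Nearby GFP-negative serotonin axons at the same depth will show whether staining worked.

The leak estimate rests mainly on lox-stop-lox vectors, so she should calculate her own specificity for each nucleus and mouse: colabeled GFP axon length divided by total GFP axon length.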